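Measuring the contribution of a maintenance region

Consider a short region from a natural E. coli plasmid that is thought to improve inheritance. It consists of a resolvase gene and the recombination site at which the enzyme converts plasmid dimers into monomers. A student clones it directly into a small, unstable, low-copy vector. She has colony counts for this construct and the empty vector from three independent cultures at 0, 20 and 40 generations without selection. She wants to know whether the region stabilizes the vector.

Before interpreting a retention assay, ask whether the insert could interfere with the vector carrying it. This is a concern with type IA partition cassettes, whose ParB protein spreads from parS and can silence neighboring genes. Such cassettes call for flanking lac operators together with lacIq on the backbone, so that bound repressor can confine ParB.

This region, however, contains only a resolvase and its target site. It encodes no spreading protein. Direct cloning is appropriate, and the existing counts can be analyzed as they stand.

For each culture and time point, divide the number of plasmid-bearing colonies by the total on nonselective plates. If a color reporter was used, verify it by replica plating. Check that both constructs began near full retention and that the empty vector declined enough to leave room for improvement. Then plot the means and the variation among cultures.

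Consistently higher retention with the insert indicates stabilization. Overlapping curves mean that the region gives no detectable benefit to this vector in this host under these conditions.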